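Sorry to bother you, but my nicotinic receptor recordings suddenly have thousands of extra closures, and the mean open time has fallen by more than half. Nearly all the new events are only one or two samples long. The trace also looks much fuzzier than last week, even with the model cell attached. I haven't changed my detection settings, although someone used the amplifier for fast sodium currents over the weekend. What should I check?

Check the amplifier's low-pass filter first. It was probably opened up for the sodium currents, and the extra noise is now crossing your detection threshold. That produces closures one or two samples long and chops each real opening into pieces. The fuzziness with the model cell places the problem in the equipment.

Compare the settings with last week's notes or file header and restore the old cutoff. If you have no record, a 5 to 10 kHz Bessel filter with sampling at 50 to 100 kHz is a reasonable start. Then measure the model cell's RMS noise in the patch position.

If it remains high, check the gain and headstage range, because the whole-cell range uses a smaller, noisier feedback resistor. Also switch off series resistance and whole-cell capacitance compensation. Failing that, look for a moved ground or newly connected equipment, unplugging one item at a time.

Your recordings are probably recoverable if bandwidth was the only change. Digitally filter copies to last week's effective bandwidth, then repeat detection with the same dead time. Aim for a half-amplitude threshold at least four to five noise standard deviations from both the open and closed levels. The mean open time should come back. Avoid simply deleting all brief closures, since nicotinic receptors have real ones too.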